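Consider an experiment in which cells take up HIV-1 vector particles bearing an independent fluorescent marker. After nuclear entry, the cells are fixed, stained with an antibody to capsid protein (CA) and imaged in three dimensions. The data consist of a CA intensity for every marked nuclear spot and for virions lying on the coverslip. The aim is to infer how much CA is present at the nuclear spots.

Let a spot contain n capsids, each with a fraction f of one virion's CA, and let a be antibody accessibility relative to virions. Dividing spot intensity by average virion intensity gives approximately:

R = n × f × a.

A lone, accessible capsid gives about 0.5, since half the virion's CA forms it. Nuclear CPSF6 binding lowers a, which ordinary staining cannot distinguish from uncoating, a fall in f.

It follows that a must be raised first. For SupT1 or primary CD4+ T cells, displace CPSF6 with 15 µM PF74 for 2 hours, fix in formaldehyde, and then extract for 10 minutes in ice-cold methanol. Both are necessary there, while either serves in HeLa-derived cells. Accessibility therefore needs testing in each cell type, macrophages too, with the treatments separate, combined and omitted.

R then estimates n × f, but neither factor individually.

The argument assumes that treatment preserves the spots. Laboratories differ on this, so verify counts per nucleus against DMSO and pulse only as long as necessary. Since PF74 can open capsids, reveal DNA and displace complexes from speckles, determine integrity, DNA exposure and location in its absence.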